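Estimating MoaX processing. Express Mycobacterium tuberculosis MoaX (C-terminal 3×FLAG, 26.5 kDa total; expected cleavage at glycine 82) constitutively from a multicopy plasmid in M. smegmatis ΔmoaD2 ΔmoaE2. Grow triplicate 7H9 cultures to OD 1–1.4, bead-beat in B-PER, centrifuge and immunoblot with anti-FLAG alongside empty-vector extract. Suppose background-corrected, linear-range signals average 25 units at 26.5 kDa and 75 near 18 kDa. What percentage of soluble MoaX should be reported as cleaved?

Cleavage at glycine 82 removes roughly 8.5 kDa, leaving a tagged C-terminal fragment near 18 kDa, as observed. Precursor and fragment each carry one 3×FLAG tag, so their signals count molecules and need no mass correction. The untagged fragment is invisible, so each cleavage is counted once.

The tag could disturb folding and make this protein unrepresentative. However, it is short and lies far along the sequence from the cleavage site, and predominant conversion to a soluble product of the expected size argues against serious misfolding. Catalytic activity is a separate question that this percentage does not depend on.

The two bands share a lane and a denatured epitope, so loading and antibody affinity should cancel. Transfer and membrane retention need not cancel exactly, but these proteins are close in size. A rough 20% relative bias would move the estimate only to about 71–79%, whereas lowering it to one half would require an implausible threefold bias.

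The result should be reported as 75/(75 + 25), or about 75% of soluble FLAG-tagged MoaX cleaved, at steady state in this strain under these expression conditions.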